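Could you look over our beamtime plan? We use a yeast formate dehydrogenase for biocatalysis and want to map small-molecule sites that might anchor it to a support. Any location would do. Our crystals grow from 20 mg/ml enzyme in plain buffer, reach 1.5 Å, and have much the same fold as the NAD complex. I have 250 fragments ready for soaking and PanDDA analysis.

Regrow the crystals first, adding 5 mM NAD to your protein before setting drops. Left empty, the NAD site's loops may settle differently in each crystal, even at 1.5 Å. PanDDA reports departures from average density, so those differences can swamp your fragments. You don't need that pocket, so keep it over 95% occupied, with free NAD in the drop above 19 times its Kd. This advice rests on limited evidence, so run about 40 solvent-only crystals through PanDDA and check that the loops stay quiet before using the library.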